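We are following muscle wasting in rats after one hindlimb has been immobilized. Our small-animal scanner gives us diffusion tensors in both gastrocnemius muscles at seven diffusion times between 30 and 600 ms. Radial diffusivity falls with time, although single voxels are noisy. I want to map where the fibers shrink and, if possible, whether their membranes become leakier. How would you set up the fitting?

Start by calibrating free diffusivity D0 from your own radial data. Average radial diffusivity over each gastrocnemius at each time, and fit the random permeable barrier model with D0, time scale τ and membrane density ζ all free. Divide D0 by mean axial diffusivity above 50 ms, checking immobilized and control limbs separately. Then fix D0 to the calibrated ratio times each muscle's axial mean.

Using axial diffusivity directly probably overstates D0, making fibers look thinner and leakier. Healthy human legs give a ratio near 0.9, but that lacks histological confirmation and may not suit rats.

Next, bound τ around your regional estimates. Fit voxels against 100 random dictionaries of 1,000 curves, using ζ of 0.1–3 and independent noise at your measured level, and take the median of the best matches. Diameter is 2√(D0·τ)/ζ.

Repeat with D0 changed by ±10%, and compare with both the regional fits and random parameter draws, which also look realistic. These maps cannot establish leakiness, because permeability, √(D0/(4τ)), is largely set by your constraints.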